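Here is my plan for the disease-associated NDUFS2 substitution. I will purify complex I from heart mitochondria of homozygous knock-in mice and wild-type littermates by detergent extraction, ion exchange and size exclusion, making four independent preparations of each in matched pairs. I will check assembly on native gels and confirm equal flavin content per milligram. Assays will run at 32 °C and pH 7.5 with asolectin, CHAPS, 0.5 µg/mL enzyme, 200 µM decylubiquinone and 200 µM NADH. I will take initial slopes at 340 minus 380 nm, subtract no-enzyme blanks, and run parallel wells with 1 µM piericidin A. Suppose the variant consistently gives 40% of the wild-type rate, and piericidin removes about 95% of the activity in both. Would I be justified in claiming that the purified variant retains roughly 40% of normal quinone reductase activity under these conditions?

NADH oxidation is only a proxy for quinone reduction, because the flavin of complex I can also pass electrons to oxygen or to quinone outside the normal binding channel. Your no-enzyme blanks would miss those reactions, but piericidin exposes them. With about 95% inhibition in both enzymes, the sensitive rates are roughly 95 and 38 on a scale where the wild-type total is 100, so the ratio is still 40%. The inhibitor is also in about two-thousandfold excess over enzyme, and the equal inhibition gives no hint that the variant escapes it.

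Could you simply be adding less intact enzyme in the variant wells? A substitution in a core subunit could well disturb assembly. Equal flavin per milligram would not settle that alone, since a fragment can retain flavin, but together with size exclusion and comparable native gels it leaves little room for a 60% shortfall. An unlucky purification is also a poor explanation when four independent, matched pairs agree, and homozygous animals give you no wild-type subunit to dilute the effect.

NDUFS2 helps form the quinone site, so the variant might bind decylubiquinone more weakly, tolerate detergent less well, or spend more time in the deactive state. Any of these could make the percentage different at another quinone concentration or in a native membrane. They would, however, be explanations for the lower activity you measured. They would threaten a statement about maximal turnover or respiration in the heart, and your sentence makes neither. As for the measurement itself, half a microgram of enzyme per millilitre should consume 200 µM NADH slowly enough to give you a usable slope before substrate runs low.

So yes, provided the gels and flavin measurements come out as you expect, I would be confident in that claim and would run the plan as written. Report the piericidin-sensitive rates with the spread across the four pairs, and keep the words “purified” and “under these conditions” in your conclusion.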